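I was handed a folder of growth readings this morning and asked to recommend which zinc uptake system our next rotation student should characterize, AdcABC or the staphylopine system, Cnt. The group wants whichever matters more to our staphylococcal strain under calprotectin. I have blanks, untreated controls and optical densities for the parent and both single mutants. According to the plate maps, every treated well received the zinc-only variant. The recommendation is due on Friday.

Which importer a cell needs depends partly on the other metals around it. This variant leaves manganese and iron free, apparently hampering staphylopine's zinc delivery, so these plates could make AdcA look important even if native calprotectin reveals no defect. I cannot rank the systems yet.

I'll repeat the doses with wild-type protein, without excess manganese. For each strain I'll take R as treated over untreated density, after subtracting blanks, then rank by 1 − R(mutant)/R(parent) at each dose. The effect is thinly documented, so I'll compare both proteins side by side, keeping their results separate.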